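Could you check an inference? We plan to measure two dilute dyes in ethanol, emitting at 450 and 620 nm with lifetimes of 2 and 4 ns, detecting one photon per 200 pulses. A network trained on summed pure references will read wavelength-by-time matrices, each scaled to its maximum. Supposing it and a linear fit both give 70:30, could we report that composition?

Photon pile-up is the usual worry, but it is negligible at your count rate. More interesting is that both estimates use the same references, and checks with a common weakness can agree in error. An antibody that binds a native fragment left on a fluorescent reporter likewise endorses that reporter, faithful or not.

With dyes, this trouble arises when spectra are similar. The network probably learns tiny differences that real mixtures don't reproduce, which is the reason for scaling channels separately and dropping dim ones.

Your peaks are 170 nm apart, so slight spectral deviations cannot pass one dye off as the other. Keep the single scale factor, which preserves that useful difference, and report 70:30 with your usual replicate uncertainty, provided the references are also measured in ethanol and scaled by concentration, since a solvent mismatch can bias both estimates even with distinct spectra.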